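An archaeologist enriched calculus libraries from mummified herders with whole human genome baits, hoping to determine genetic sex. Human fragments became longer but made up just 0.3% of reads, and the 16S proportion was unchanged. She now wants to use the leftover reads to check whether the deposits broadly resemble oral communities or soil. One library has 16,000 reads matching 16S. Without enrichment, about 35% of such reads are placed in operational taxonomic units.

Question 1. How many placed reads should she expect?

She should expect about 16,000 × 0.35 × 0.5 = 2,800, because capture can halve the placement rate.

Question 2. Why don't her reassuring quality figures justify expecting 5,600?

None measures placement, which can fall despite scant human DNA, longer human fragments, and a constant 16S proportion.

Question 3. Can she still make her check?

Yes, phylum profiles generally remain similar. Support is limited, so she should verify both rate and composition using identically processed, unenriched portions of several libraries.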